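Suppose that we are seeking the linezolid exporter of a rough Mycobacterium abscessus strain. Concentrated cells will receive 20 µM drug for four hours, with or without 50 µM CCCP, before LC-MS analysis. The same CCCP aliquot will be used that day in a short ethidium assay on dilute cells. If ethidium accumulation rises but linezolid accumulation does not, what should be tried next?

A spoiled CCCP stock is the usual first thought, but the ethidium response to the same aliquot rules it out.

More significant is that control and experiment differ in substrate, density and duration. An inhibitor shown to be effective in one set of circumstances may not reveal its target in another. Taking the dye as proof that all proton-driven export had stopped would make ATP-driven pumps seem the logical next step, and could exclude the very transporter sought.

Indeed, this pattern can occur with linezolid even when genetic evidence implicates an MmpL protein, whose family is proton-driven. Substrates may differ in their sensitivity to the gradient, or dense cells and long incubations may weaken CCCP. Neither explanation is established.

Match the assay conditions, but keep proton-driven candidates even if the null persists. Choose genes across families, ideally from a transposon screen under partial drug inhibition, and deplete each for 18–24 hours. Fix half of each culture in 4% paraformaldehyde for one hour. Calculate depleted over undepleted accumulation for each half: a ratio above one in live cells alone suggests efflux. Then complement with the guide-resistant gene and its operon partner, and check that this lowers accumulation while a comparably expressed inactive mutant fails to.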